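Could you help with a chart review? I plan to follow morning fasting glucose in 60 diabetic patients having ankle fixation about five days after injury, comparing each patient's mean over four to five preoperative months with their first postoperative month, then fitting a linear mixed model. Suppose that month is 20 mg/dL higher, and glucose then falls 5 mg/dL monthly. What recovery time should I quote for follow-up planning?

The arithmetic starts with a 20 mg/dL excess falling by 5 mg/dL monthly, which takes four months to disappear. That clock runs from the first postoperative month, so the fitted mean reaches baseline in the fifth.

One concern is that glucose was already drifting upward, making the preoperative average too low a reference. The midpoints of the baseline and first postoperative month are about three months apart, so explaining the whole rise would require a cohort-wide drift of roughly 7 mg/dL monthly, which then reversed. That is unlikely when an accident sets the surgery date, since patients are not being selected or optimised for an elective procedure. Individual drifts should largely cancel, and a preoperative slope in the model would reveal any shared trend.

The five days between injury and fixation could also contaminate the baseline with stress hyperglycaemia. Even a 30 mg/dL rise over those days would add only about 1 mg/dL to an evenly sampled baseline. Inpatient readings could carry more weight if outpatient values are sparse, so ending the baseline at injury is a simple safeguard. The later excess reflects injury, surgery and reduced mobility together, but follow-up planning does not require separating them.

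The figure to quote is about four months after the first postoperative month, or roughly four to five months after surgery, with a glucose review at around five months. This is the average return to baseline, so some patients will need longer, and it should be labelled a projection if the records end before then.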